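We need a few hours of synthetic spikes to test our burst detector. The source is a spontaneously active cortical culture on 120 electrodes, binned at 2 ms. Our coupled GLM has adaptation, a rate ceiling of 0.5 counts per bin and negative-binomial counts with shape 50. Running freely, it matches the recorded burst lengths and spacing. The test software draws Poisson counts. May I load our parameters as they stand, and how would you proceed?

The usual route is to copy the parameters and sample Poisson counts, and its weakness is that it discards any extra variance in the fit. That matters when the mean count λ during bursts approaches or exceeds the shape r. Surplus empty bins then seem to help shut down saturated firing, and losing them can prolong bursts.

Your ceiling is 0.5 and your shape is 50, so the variance ratio, 1 + λ/r, never exceeds 1.01. Even at that ceiling, either distribution leaves about 61% of bins empty. You have practically no extra noise to lose, so go ahead.

Load the biases, coupling filters, nonlinearity and adaptation unchanged, and keep the 2 ms step. At each step, compute λ from the simulated history, draw Poisson(λ) for each electrode, and feed those counts back into the filters and adaptation. You need neither a refit nor a custom sampler.

Discard the initial transient, and confirm that burst lengths, sizes and spacing still match, as you would after any transfer. Then generate your test data.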